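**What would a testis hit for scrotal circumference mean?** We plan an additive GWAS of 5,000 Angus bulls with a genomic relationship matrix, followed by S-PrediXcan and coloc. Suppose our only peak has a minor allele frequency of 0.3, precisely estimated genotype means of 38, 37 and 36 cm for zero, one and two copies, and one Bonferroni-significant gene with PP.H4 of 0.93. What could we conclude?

**Best answer:** Shared sires can produce false peaks, but your relationship matrix accounts for kinship.

You are also summarising three groups with one slope, which wastes signal whenever the response comes in a single step. If only bulls with two copies were affected, additive coding would keep under half the chi-square signal at your frequency, and genes could be missed. You would then give S-PrediXcan and coloc recessive statistics, despite the dosage-based prediction models.

But each copy here takes off a centimetre. Heterozygotes sit midway, so the slope captures the whole effect and additive statistics are the right input. Run both tools as planned, using about 5 Mb either side of the peak for coloc. You could report a good candidate gene whose testis regulation probably shares a causal variant with scrotal circumference.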